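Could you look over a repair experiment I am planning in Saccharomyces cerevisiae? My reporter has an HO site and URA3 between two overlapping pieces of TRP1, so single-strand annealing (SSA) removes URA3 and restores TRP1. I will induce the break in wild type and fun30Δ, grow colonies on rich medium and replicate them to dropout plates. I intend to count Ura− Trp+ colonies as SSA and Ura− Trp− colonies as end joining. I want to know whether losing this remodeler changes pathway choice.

Check the DNA of the Ura− Trp− colonies before giving them a pathway. In Schizosaccharomyces pombe fft3Δ, with an HO reporter that loses his3+ and rebuilds LEU2, most or all double negatives carry the SSA product despite failing on the selective replica. Calling them end joining undercounts SSA and suggests a switch that never occurred. The cause is unknown. Your yeast and reporter differ, so take this as a reason to test your scoring.

1. Enter Ura− Trp− colonies as unassigned. Pick 10–20 per strain, including wild type, from the rich plates and streak them to single colonies.

2. Amplify and sequence TRP1 and the HO site, with the parent and a Trp+ clone as controls. Restored TRP1 with the intervening DNA gone means SSA. An end-joining call needs its own junction, and a failed PCR stays unassigned.

3. For each strain, calculate f, the fraction of tested clones with the SSA product. Provided your picks are representative, total SSA = plate-scored SSA + (f × double negatives). Correct for uninduced background and give a binomial interval for f.

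4. Should you find Trp− SSA clones and need to understand them, try restreaking with and without tryptophan and incubating longer. Growth may not return, in which case examine the whole TRP1 sequence and its expression.

5. Follow cutting over 0–5 hours by qPCR across the HO site, relative to an uncut locus.

6. Follow repair by qPCR across the restored junction, dividing by each strain's 24-hour value. Read the two curves together. This division corrects for how much DNA was cut but not for when, so slow cutting could contribute to late product.

7. Present survival, timing and junction type separately, because neither poor survival nor delay demonstrates more end joining.

Keep the plate scores wherever the junctions agree with them, and count every clone with the SSA junction as SSA.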